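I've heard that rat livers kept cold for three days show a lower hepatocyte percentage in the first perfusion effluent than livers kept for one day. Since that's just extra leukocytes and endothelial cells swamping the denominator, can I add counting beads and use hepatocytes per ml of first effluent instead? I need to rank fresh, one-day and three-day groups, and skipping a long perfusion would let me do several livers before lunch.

Your beads correct only the denominator, so the shortcut depends on the missing hepatocytes actually being in that first tube. The reversal is real, at about eightfold, but dilution is just one possible explanation. Badly injured hepatocytes might already have lysed, might detach only after sustained perfusion, or might wash out slowly. In those cases, a perfectly accurate early count could still rank your groups backwards.

For rat livers stored in UW solution at 4 °C, this procedure corrects the order without your having to know the cause:

1. Run the first 100 ml of effluent into a separate vessel.
2. Recirculate 400 ml of oxygenated, supplemented Williams Medium E via the portal vein at 21 °C for 3 hours. Ramp to 5 mmHg over 30 minutes, and keep flow at or below 25 ml/min.
3. Mix and sample the accumulated perfusate. Gate whole, nucleated cells, exclude those with leukocyte or endothelial markers, and take the ASGR1-positive remainder as presumed hepatocytes.
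4. Report their share of all nucleated cells, and use your beads to get absolute numbers as well, since some of the rise in share is due to fewer other cells being released.

Expect group shares close to zero, a sixth and a half as storage lengthens, with plenty of spread in the middle group. Don't trim the run at the outset, because timing, volume and recirculation all differ from the flush, and no one of them can be given the credit.

You can test your idea along the way. For a few one-day and three-day livers, measure share, count and aspartate aminotransferase (AST) in both fractions. An early share that reverses while the count does not means dilution. If both reverse while early AST is higher at three days, the early count is overlooking real injury. Schedule the full perfusions, and in either case grade on the recirculated fraction once you see it restore the order.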